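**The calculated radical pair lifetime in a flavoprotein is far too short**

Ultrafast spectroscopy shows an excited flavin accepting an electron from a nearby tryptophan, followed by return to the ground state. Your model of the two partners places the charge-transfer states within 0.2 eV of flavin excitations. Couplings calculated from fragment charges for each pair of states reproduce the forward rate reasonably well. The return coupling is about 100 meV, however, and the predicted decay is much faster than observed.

**Likely cause.** Mixing with flavin excitations may have contaminated the transition charge difference between the radical pair and the ground state. The two-state formula scales that error by their large energy gap. Return couplings can be overstated up to roughly a hundredfold, and rates by the square of that. Forward couplings generally rise or fall by threefold at most, so a good forward rate does not clear the calculation. Neither does fairly pure charge-transfer character.

**Remedy.** Recompute with multistate fragment charge difference.

1. Form the donor-minus-acceptor charge matrix for the ground state plus all low-lying local and charge-transfer states, keeping the bright flavin states.
2. Diagonalize it, separating neutral eigenvectors (near 0) from charge-transfer ones (near ±2).
3. Transform the adiabatic Hamiltonian accordingly and rediagonalize each block.
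4. Take the interblock elements as couplings, and extend the state list until they hold steady.

**Confirmation.** This explanation has mixed support and may not apply to your protein, so see whether the coupling really drops. Check the driving force with relaxed geometries and state-specific solvation too, because errors there or in the reorganization energy also distort lifetimes.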